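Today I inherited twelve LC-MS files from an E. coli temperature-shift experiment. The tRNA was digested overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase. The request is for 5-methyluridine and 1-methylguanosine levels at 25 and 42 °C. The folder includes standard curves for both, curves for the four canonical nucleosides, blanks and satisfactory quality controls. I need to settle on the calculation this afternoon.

I recall that this enzyme mixture can undercount mnm5s2U and its seleno and geranyl relatives, which partly end up in resistant dinucleotides or products 154 Da heavier. My targets, however, are simple methylated nucleosides. The heavier product is known only for certain hypermodified wobble uridines, so I have no reason to extend the ion list. I will integrate the two free nucleosides, convert the areas with their own curves, normalize to the canonical nucleosides and compare the temperatures as usual.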